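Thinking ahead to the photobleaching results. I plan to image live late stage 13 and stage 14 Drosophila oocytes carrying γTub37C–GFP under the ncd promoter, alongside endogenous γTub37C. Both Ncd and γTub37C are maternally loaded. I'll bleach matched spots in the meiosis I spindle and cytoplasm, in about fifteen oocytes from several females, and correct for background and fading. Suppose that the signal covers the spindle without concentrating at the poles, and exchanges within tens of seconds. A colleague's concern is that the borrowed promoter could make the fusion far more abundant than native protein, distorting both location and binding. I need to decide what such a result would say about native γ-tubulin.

The result would support the view that native γ-tubulin is distributed along the meiosis I spindle and associates with it transiently, with the exchange time reported as that of the tagged protein.

For the promoter to overturn this, it would have to supply enough fusion to swamp the normal sites and make weak, abnormal binding dominate the image. There is little reason to expect that. The ncd promoter is an ordinary maternal promoter, active in the same germline that already stocks the egg with plenty of γTub37C, and it involves no amplification such as GAL4/UAS. The levels need not match exactly, but a modest excess would mostly enlarge the free pool.

That extra pool would reduce spindle contrast, but would be unlikely to conceal strong polar foci. This spindle also lacks centrosomes, so a distribution along its microtubules is biologically reasonable.

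The kinetics are similarly tolerant. When binding limits recovery at steady state, the recovery rate mainly reflects how quickly bleached molecules leave their sites, which does not depend on the free concentration. Unbound protein should refill a small spot within roughly a few seconds, and the matched cytoplasmic bleach measures that contribution directly.

I will go ahead with this line, compare spindle and cytoplasmic recovery in each oocyte, and read a slower spindle component lasting tens of seconds as turnover of spindle-associated γ-tubulin.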